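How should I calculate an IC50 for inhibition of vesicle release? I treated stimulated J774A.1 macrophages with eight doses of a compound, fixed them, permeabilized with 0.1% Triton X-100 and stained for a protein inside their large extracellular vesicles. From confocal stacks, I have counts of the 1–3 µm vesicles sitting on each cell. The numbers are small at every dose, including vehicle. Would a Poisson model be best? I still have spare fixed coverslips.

Large vesicles stay fragile after fixation, and detergent can remove them while leaving the cells in place. Even 0.01% SDS with 0.004% Triton can detach them, so your curve may describe only the few that survived. No count model can repair that.

Stain the spares before fitting anything:

1. Count vesicles per cell by transmitted light.
2. Add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS, giving 0.0015% SDS and 0.0006% Triton.
3. Apply for 8 minutes at room temperature, then wash once, gently.
4. Block and stain without detergent.
5. Repeat the transmitted-light count and divide by the first to estimate retention.

You may still lose about half, so stained counts are lower bounds. A constant fractional loss leaves the curve's midpoint unchanged, but a dose-dependent loss can shift it. Check that retention is similar across doses, then fit the IC50.

The recipe has limited validation, so confirm that your internal signal exceeds no-detergent and isotype controls.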